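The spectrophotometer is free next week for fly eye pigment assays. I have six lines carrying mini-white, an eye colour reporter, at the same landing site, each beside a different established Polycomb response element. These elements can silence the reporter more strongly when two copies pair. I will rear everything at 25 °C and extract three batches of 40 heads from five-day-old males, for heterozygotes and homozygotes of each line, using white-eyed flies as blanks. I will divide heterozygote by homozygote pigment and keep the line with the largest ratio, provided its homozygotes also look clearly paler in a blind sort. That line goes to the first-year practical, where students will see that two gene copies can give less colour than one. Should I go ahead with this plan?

What must the chosen line actually show? Students will compare flies carrying one copy with flies carrying two, and should find the second group paler. We are measuring exactly those groups. How dark two copies would be without the Polycomb element remains unknown, but the classroom claim does not depend on it. With a common landing site, dividing by a reporter-only ratio would also rescale all six scores equally and leave the same winner.

Could that winner still be unsuitable? The largest ratio might fall below one, or be inflated by a reading close to the blank. Pooled heads might also conceal wide variation between individual eyes. In each case, requiring clearly paler homozygotes in a blind sort keeps an unconvincing line out of the class. Using five-day-old males reared at 25 °C removes the obvious differences in age, sex and temperature.

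Let us use the spectrophotometer as proposed. We cannot promise that a line will qualify, but we can be confident that one which does will suit the practical.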